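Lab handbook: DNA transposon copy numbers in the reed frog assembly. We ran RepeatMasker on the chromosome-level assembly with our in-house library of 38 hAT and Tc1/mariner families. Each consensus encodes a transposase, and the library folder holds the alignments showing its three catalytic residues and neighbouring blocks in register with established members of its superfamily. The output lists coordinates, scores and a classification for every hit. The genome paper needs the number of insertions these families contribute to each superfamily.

Superfamily totals go wrong when a library consensus carries a label that no transposase supports, because all its hits inherit that label. Vertebrate Mutator entries are a known example. Here, every family has already been verified at the catalytic domain, so count the hits directly.

1. Confirm that the run finished and covered all scaffolds, since a partial run gives low totals.
2. Apply the usual score and length filters, and record them so that the counts can be reproduced.
3. Resolve overlapping hits in favour of the better match. Related families can match the same locus, which should be counted once.
4. Merge fragments belonging to one insertion, because deletions and nested elements can split a copy across several output lines.
5. Tally insertions per family and sum them by the library's superfamily labels. The alignments on file already justify those labels and need no repeating.
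6. Report the totals with the assembly and library versions. State that they cover these 38 families, because the search only finds sequences resembling the library.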